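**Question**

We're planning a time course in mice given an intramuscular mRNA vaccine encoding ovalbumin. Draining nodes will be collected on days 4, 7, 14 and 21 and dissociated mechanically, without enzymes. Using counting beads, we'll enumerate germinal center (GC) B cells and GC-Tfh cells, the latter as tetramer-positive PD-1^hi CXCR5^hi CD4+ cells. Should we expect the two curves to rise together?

**Best answer**

The usual worry is that digestion strips off CXCR5, but you aren't using enzymes.

Look instead at the assumption that only one population can match your signature throughout the experiment. A short list of traits may be shared by others that nobody examined when it was chosen, and they all get added to the target's total. Microbiologists meet this when mice already carry staphylococci that match an inoculated strain at all seven genes used for typing. The newcomer appears established even when it is absent.

Recently primed T cells could be your matching residents. I'd suspect that your T cell curve will rise first, suggesting that GC-Tfh are present before they really are.

With influenza, PD-1^hi CXCR5^hi cells can precede GCs while holding no more Bcl6 than intermediate PD-1+ CXCR5+ cells. The same gate has far more once GCs mature. Other labs report mixed findings, so test this with your vaccine. Add Bcl6 staining, keep gate boundaries fixed, and subtract the naive mean intensity from both the high and intermediate values. Their ratio should move from about 1 to well above 1 if the pattern holds. Confirm GL7+ IgD-negative areas in sections, and plot cells as GC-Tfh only where both GCs and the raised ratio are present.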